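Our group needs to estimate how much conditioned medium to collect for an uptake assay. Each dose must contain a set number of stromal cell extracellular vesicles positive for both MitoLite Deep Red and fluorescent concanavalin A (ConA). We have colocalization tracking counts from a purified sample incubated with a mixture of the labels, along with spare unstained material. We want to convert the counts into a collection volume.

Remeasure with MitoLite added before ConA, and verify both channels against single stains before calculating a volume.

To see why, let C be the stainable double positives recovered per milliliter of medium. A particle registers only if both labels are detected. If that happens with probability p, the measured yield is pC. For a dose of N particles, the calculated volume is N/(pC), which is too large by a factor of 1/p.

Distinct targets do not guarantee that p is near one. Simultaneous ConA can push MitoLite detection toward zero, inflating the volume enormously.

Single stains expose this loss. Define f = fluorescent concentration / scatter concentration. With doses, volumes and exposure times matched, each channel's retention is R = f(dual)/f(single).

Correcting by a tiny R would magnify noise, so restore the signal experimentally. Incubate with MitoLite in darkness at room temperature for about an hour, then add ConA, without washing, for another hour. This timing is only a guess. If R remains below one beyond replicate variation, delay or reduce ConA. Then divide N by the remeasured yield.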